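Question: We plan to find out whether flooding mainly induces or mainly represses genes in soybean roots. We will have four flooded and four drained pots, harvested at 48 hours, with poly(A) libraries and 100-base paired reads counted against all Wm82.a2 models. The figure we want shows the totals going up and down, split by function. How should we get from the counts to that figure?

Best answer: Your figure treats every entry in a catalogue as a separate example of the thing you care about. If many entries actually measure one background material, a single change in that material is counted many times over. Statistical cutoffs won't object, since each entry really does differ.

Your catalogue has this problem. Wm82.a2 lists dozens of ribosomal DNA (rDNA) segments as ordinary genes, and they collect the rRNA that survives poly(A) selection. Should the flooded libraries contain less, possibly through unequal carryover, you would overstate repression. Should they contain more, you would overstate induction.

These models can pass significance, fold-change, abundance and splice-variant filters as a block, and can supply a quarter to a third of one direction, although that size rests on little evidence. So identify them before testing. Compare the model transcripts with nuclear and organellar rRNAs, flag matches of about 90% identity over 100 bases, and inspect borderline cases. Plot each library's fraction of rRNA reads by treatment and extraction batch. Then drop the flagged models, normalize and test, keeping one entry per locus. Retain ribosomal protein genes as their own category, since they make real mRNAs. Draw your figure from the cleaned list, and give the up and down totals with and without rDNA models in the legend.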